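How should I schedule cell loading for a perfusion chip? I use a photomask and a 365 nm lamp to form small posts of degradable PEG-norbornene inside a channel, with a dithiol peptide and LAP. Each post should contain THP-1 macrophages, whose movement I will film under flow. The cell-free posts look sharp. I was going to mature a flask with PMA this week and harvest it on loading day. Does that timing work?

Load the cells while they are still suspension monocytes, and differentiate them once the posts have formed. Curing through a mask exposes cells to the same radical chemistry as curing in a mold. THP-1 macrophages harvested from plastic can die under an exposure that monocytes handle well, even if they look healthy at loading. Radical sensitivity is the suspected reason, though harvesting damage or a poor ligand match may play a part.

Mix untreated cells into the precursor at 5 million per mL, pattern the posts, and flush out the uncured solution. Supply RPMI with 10% serum and 200 nM PMA for 72 hours, leaving one chip without PMA. Wash at least twice and switch to PMA-free medium before filming.

Count live and dead cells in confocal stacks on days 1, 3, and 7. Release cells from spare posts with collagenase, and confirm that their CD11b and CD68 resemble those of macrophages made on plastic.

The support for this order is narrow, and experience varies between labs. Try one chip each way and compare survival before you book the microscope.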